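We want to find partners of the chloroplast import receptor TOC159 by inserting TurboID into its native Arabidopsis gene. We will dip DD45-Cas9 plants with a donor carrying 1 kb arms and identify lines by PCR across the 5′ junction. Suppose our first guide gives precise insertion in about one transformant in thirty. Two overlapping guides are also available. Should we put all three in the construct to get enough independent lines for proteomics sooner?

Make your proteomics lines with the first guide alone. Where one guide already performs well in Arabidopsis, as shown so far at ROS1, three or four cassettes give severalfold fewer precise knock-ins, even when the guides differ. Junction positives stay high, so your screen would give no warning. A positive plant can carry a heritable insertion with a correct 5′ end and extra T-DNA at the other, which is not the TurboID allele you designed.

Experience varies between laboratories, so run this check at TOC159 alongside production. Prepare a version with three cassettes of your best guide and the same donor. Dip both versions into the same Cas9 line together, and gather several hundred T1 plants from each, or more if precise insertions prove rarer than a few percent.

Let the 5′ PCR nominate candidates, then require the correct full-length product from primers outside both homology arms. Compare constructs by confirmed plants per transformant, use the winner for later dips, and take only confirmed lines into biotin labelling.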